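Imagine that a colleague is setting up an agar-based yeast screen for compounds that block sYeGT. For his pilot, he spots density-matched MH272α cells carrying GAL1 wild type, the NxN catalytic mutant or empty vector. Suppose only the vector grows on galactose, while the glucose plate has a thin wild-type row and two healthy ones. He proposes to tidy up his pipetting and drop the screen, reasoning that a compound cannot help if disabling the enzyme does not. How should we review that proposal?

He should keep the project and compare wild type with NxN on glucose. In this strain, uninduced sYeGT is enough to reduce growth, and the NxN change relieves that inhibition. His thin row is therefore expected even with perfect pipetting. Galactose stops both forms, so it cannot show that catalysis is dispensable, and screening there could miss useful compounds. He should continue matching densities and confirm similar protein levels after brief induction. With that confirmed, he should pilot the compounds on glucose, using NxN growth as the benchmark for rescue.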